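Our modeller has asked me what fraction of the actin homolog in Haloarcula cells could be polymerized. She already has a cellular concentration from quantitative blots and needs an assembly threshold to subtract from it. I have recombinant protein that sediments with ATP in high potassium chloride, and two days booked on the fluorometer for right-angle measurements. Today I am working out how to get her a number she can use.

Sedimentable polymer from a haloarchaeal actin does not necessarily show up in scattered light. If I took a flat titration literally, I would put the critical concentration (Cc) above my whole range, and she might model a cell with no filaments. So I should plan on crowding the samples with PEG and reading late endpoints.

Her subtraction needs accurate concentrations, which means BCA if my protein has no tryptophan. It also needs an anchor without PEG. I'll give a dilution series 2.5 mM MgATP for three hours at 37 °C, spin for 30 minutes at roughly 436,000 × g, and find where pellet versus total protein crosses the x-axis.

For the optics, the protein goes into nucleotide-free 2.9 M KCl with 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. I'll split my most concentrated reaction into versions with and without 17.6% PEG 8000 and add 3 mM MgATP. Each gets ADP and buffer controls. Only one protein underlies that percentage, so I'll vary it until ATP alone gives a convincing signal, or drop it if unnecessary. I'll also log final KCl and watch for crystals.

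The full series must straddle my anchor, with several tubes underneath. After three hours at 37 °C, I'll measure at 315 nm and 90°, checking a few again later for drift. I'll subtract PEG blanks and fit I = b + m·max(0, C − Cc), C being total protein.

She can then calculate max(0, 1 − Cc/Ccell), where Ccell is her cellular concentration, once with each apparent Cc. That shows whether any shift caused by PEG matters. It remains a rough estimate, because cytoplasmic KCl can be nearer 4.5 M and cells may regulate assembly. I won't supply turnover rates, since PEG bundles can be stable even when the filaments are dynamic in cells.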